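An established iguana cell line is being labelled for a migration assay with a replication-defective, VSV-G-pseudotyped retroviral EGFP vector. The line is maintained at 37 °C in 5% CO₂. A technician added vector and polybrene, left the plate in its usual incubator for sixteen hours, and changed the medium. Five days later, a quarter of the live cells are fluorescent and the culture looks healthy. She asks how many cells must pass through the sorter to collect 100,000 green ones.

Each live cell is green with probability p, so sorting N cells offers Np positives. Before accepting p, consider how it arose. Reptile cells infected near 26 °C transduce poorly with mammalian retroviral vectors and can benefit from a night at 37 °C. This line already grows at 37 °C and was infected there, so using its usual incubator was right.

Take the measured fraction as it stands: N = 100,000/0.25 = 400,000 live cells. Divide by your sorter's usual recovery fraction to allow for losses, and sort normally.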